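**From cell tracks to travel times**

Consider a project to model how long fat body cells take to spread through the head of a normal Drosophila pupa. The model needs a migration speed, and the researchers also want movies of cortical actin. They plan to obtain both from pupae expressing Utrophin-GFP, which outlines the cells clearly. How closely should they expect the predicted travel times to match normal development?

They should be prepared for predictions that run late. Utrophin-GFP can slow pupal fat body cells even while labelling their actin well, and a model inherits any bias in its input. For a fixed path, time equals distance divided by speed, so:

predicted time / normal time = reporter-free speed / labelled speed.

Tracking more labelled cells will not remove this error. Nor can a standard correction be assumed, since the slowing could depend on the particular line. GMA-GFP is no safe substitute, because it too can change speed.

The better choice is LifeAct-GFP, which can label these cells with no detectable effect on speed, although a small one remains possible. Unless the line has been checked in these cells, track NLS-mCherry nuclei in siblings with and without it. Film the head at the same frame interval in both groups, average within each pupa, and calculate a confidence interval for the difference.

Use the labelled speeds if that interval excludes a bias that would materially change the travel times. Otherwise, build the model on reporter-free speeds.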